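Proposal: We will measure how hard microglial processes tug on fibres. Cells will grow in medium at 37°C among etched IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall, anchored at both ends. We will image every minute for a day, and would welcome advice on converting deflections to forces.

Review: Your sensor is a thin span that cannot shorten freely. Such a span can owe much of its stiffness to built-in tension, which appears in no drawing and can change with the surroundings. Shrinkage may tension your beams, and liquid may partly relax them, though this is untested.

What is known is that immersion alone softens such beams about sixfold, so a dry calibration would make microglia look far too strong. Calculation would make them look too weak, since the wet beams remain three to eight times stiffer than models without prestress predict.

Please specify AFM calibration in liquid, pushing sideways at midspan with a tipless cantilever within threefold of 0.002 N/m. Check linearity over the deflections you expect, and repeat in warm medium, where a day should change little. Convert with that measured response, and let no untensioned model replace or rescale it.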